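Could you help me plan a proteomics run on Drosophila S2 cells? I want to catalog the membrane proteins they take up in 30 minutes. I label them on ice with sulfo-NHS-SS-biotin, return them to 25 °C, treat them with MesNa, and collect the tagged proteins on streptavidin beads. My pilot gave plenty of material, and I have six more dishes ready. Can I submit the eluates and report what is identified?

Your eluate arises from two sources: proteins that entered the cell and surface proteins whose biotin escaped MesNa. Beads capture both, so identification alone cannot establish uptake.

First, prepare unstripped cells, warmed and stripped cells, and cells stripped without ever being warmed. Fix, permeabilize, stain with fluorescent streptavidin, and run flow cytometry. Relative to unstripped cells, the never-warmed signal gives the residual, r. The warmed signal minus that background estimates uptake, f. The contaminating share is r(1 − f)/[f + r(1 − f)].

You need your own values because uptake varies, and even HeLa residuals span under 0.1% to about 2% between labs. At 2% residual, a protein with 2% uptake is half background.

If that would compromise your catalog, incubate stripped, quenched, intact cells with 25–50 µg/mL free streptavidin for 30 minutes on ice. Wash five times before lysis so that it cannot mask internal biotin. Process never-warmed cells identically and subtract their peak areas peptide by peptide.

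Support for blocking is limited and labs' results vary, so confirm that it removes control staining while preserving intracellular staining.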